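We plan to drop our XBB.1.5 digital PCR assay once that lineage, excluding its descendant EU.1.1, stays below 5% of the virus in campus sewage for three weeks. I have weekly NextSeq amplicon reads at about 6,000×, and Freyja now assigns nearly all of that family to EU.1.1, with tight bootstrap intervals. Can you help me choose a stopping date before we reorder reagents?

Re-estimate the split first. Local XBB.1.5 genomes may carry mutations that make a single-barcode fit credit them to EU.1.1. Your depth and intervals cannot exclude that bias.

Give WEPP your reads, primer positions, reference and a complete, current mutation-annotated tree. Let it select and fit individual haplotypes, and afterward sum them into EU.1.1 and remaining XBB.1.5, including aliased descendants. Apply your three-week rule to those totals, checking them against local clinical proportions. If indistinguishable haplotypes fall in both groups, the split is unresolved, so keep the assay.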